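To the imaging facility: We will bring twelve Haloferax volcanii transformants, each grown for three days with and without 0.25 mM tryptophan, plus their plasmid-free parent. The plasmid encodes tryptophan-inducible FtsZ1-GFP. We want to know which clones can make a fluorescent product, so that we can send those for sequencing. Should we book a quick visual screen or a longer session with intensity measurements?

A yes-or-no screen that includes repressed samples can mislead, because a small leak may look as positive as full expression. With this fusion, stationary cells can show foci equally often in either medium, although uninduced spots are around ten times fainter and the bright induced ones are probably aggregates. That causes errors when foci are used to judge expression level or normal localization.

You are asking only whether each clone can make something fluorescent. A spot produced by leakage answers that, and so does a fluorescent aggregate. Neither can arise in a clone that makes no fluorescent protein, so neither changes your list.

Book the quick screen. Look at a few fields from each clone, and sequence those that are clearly fluorescent compared with the parent.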